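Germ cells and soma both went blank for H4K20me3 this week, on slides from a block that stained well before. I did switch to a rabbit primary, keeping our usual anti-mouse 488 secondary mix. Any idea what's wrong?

Your anti-mouse secondary won't recognise the rabbit primary, which explains why both cell types went blank. Use a cross-adsorbed anti-rabbit 488 at about 1:500 for an hour at room temperature.

You can probably rescue this week's slides. Soak off the coverslips in PBS, wash, reblock and add the correct secondary, repeating the primary overnight if the signal is weak. Check first that your germ cell marker isn't also raised in rabbit, or the secondary will label both.

Include a section without primary to judge background. Somatic nuclei should show foci over their DAPI-dense heterochromatin. If they stay blank, try the new primary at 1:100 to 1:1,000, with and without citrate retrieval, alongside your old antibody pair as a positive control.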